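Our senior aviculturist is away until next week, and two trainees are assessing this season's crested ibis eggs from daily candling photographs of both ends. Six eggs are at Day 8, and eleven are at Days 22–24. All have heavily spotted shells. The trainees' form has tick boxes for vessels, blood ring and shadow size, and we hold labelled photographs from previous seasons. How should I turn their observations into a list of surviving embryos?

Both batches fall outside the best period for seeing ibis vessels, which appear around Days 13–16 and recede from Day 21. Spotting can obscure them even then, and blood rings may never show. Your form could therefore condemn healthy eggs.

Replace its boxes with one main question: "At the blunt end, is the margin of the air space sharp, blurred or unreadable?" Supply labelled photographs of the same age for comparison.

For the older eleven, read a sharp, smooth margin as probably alive and a blurred one as probably dead or infertile. Break ties at the pointed end, where even darkness and a distinct shadow edge favor survival. Drop shadow size, because rotting yolk looks large too.

For the younger six, blurring settles nothing, as the margin is still sharpening until about Day 12. A growing, clearly edged shadow around Days 4–6 indicates fertility. Score them again after Day 12.

Support for this rule comes from a single facility, and errors are likely, so check each trainee blind on other archived living and dead cases. Keep every egg incubating until your aviculturist has recandled it.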